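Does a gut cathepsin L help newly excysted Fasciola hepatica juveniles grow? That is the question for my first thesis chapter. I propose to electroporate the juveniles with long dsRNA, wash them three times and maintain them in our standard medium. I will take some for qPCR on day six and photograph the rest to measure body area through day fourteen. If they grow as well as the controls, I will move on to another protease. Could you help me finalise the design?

Normal growth after RNAi can arise in two ways: the worm can do without the gene, or the gene was never properly silenced. Your washes could give you the second. Newly transformed Schistosoma mansoni that are pulsed and promptly washed keep nearly all of a targeted gut transcript. Left in dsRNA with no pulse, they lose more than three quarters of it. That pattern does not hold equally in every lab, and you have a different fluke, so test delivery before testing growth.

1. Prepare long cathepsin dsRNA and an irrelevant dsRNA of similar length. Check that your qPCR primers distinguish the target from related cathepsins and lie outside the dsRNA region.

2. Divide freshly excysted juveniles among your pulse-and-wash protocol, an unpulsed soak, and a pulse followed by the same soak. Run both dsRNAs under each treatment.

3. For soaking, keep dsRNA in your standard medium for all six days, and replace it whenever you change the medium. The schistosome dose of 30 µg/ml is a reasonable first try. Stay at or below 90 µg/ml, above which schistosomula suffer with no extra silencing.

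4. Measure the transcript on day six against a stable reference gene, comparing each treatment with its own control. Note survival and movement as well.

5. Repeat with a second excystment batch. Choose soaking if it gives adequate knockdown at least as strong as the others, and otherwise take the best pulsed treatment that leaves the flukes healthy.

6. Run the growth experiment with that method in replicate wells and independent batches. Measure body area blind to treatment, and confirm at day fourteen that the transcript is still low. Check protein or enzyme activity too if you can.

Move on to another protease only if the juveniles grow normally while this one is demonstrably depleted. If it is not depleted, keep the gene and work on delivery.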